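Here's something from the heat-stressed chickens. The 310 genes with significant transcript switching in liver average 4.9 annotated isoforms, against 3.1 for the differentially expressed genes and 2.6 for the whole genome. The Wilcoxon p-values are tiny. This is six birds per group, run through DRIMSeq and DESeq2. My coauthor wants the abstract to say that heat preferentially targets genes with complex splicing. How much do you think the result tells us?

Not much yet, because you'd expect that pattern even if heat had no such preference. A gene needs at least two isoforms to be tested by DRIMSeq, whereas both comparison sets include single-isoform genes. Switching is also easier to detect in highly expressed genes, which tend to be better annotated. Tiny p-values don't address either bias.

I'd do the following with your existing output:

- Compare the 310 with the nonsignificant genes that passed the DRIMSeq filters, and restrict the differentially expressed set to tested genes too. This alone may erase the gap.

- Among tested genes, fit a logistic regression of switching on annotated isoform number, adjusting for log mean count and gene length. Then add the number of transcripts surviving filtering, since more transcripts offer more ways to switch.

- If an association remains, simulate equal-sized switches in randomly chosen genes and rerun DRIMSeq to see whether detection alone reproduces it.

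If the enrichment survives, you could say that switching genes had more annotated isoforms than comparable tested genes. "Targets" would still imply a mechanism you haven't tested. For now, I'd write, "Heat stress altered transcript usage in 310 genes in liver," and add how many of those DESeq2 missed.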